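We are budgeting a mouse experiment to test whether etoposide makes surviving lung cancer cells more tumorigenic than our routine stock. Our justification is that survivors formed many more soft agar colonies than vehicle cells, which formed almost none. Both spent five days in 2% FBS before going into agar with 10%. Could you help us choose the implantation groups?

Your vehicle cells spent five days in 2% serum. Such preculture can nearly abolish colonies despite full-serum agar, so survivors may be no better than routine stock. Evidence is limited to one line, so check before ordering mice. Repeat vehicle and etoposide in both 2% and 10% from seeding, plate equal viable numbers, and calculate treated minus vehicle colonies per cell at each level. Gains at both support implanting serum-matched survivor and vehicle groups. Beating only the 2% control may reflect preserved ability, which weakens your justification.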